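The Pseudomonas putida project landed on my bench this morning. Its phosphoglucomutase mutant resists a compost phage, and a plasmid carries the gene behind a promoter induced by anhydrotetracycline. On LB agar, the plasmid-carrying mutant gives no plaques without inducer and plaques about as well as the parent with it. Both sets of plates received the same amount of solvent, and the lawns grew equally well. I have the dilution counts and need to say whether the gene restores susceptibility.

With a mutant in sugar metabolism, I pause over what was added to switch the gene on. When that is arabinose or another sugar, induction also gives the cells a substrate that might suppress the defect. In that case, I could not credit the gene before seeing the empty-vector mutant on the same sugar, whatever the pathway map suggested.

Here the inducer is anhydrotetracycline. It is not a sugar, so the induced and uninduced cells had the same sugars available. That source of false rescue is absent, and I can read the comparison in the usual way.

I will convert the plaque counts to titers and divide each by the parent's titer on the corresponding medium. For the uninduced lawns, I will report efficiency of plating as below the detection limit. For the induced lawns, I will give the calculated value. My note to the group will say that expressing the gene restores susceptibility, which supports its loss as the cause of resistance. There is no reason to rebuild the construct.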